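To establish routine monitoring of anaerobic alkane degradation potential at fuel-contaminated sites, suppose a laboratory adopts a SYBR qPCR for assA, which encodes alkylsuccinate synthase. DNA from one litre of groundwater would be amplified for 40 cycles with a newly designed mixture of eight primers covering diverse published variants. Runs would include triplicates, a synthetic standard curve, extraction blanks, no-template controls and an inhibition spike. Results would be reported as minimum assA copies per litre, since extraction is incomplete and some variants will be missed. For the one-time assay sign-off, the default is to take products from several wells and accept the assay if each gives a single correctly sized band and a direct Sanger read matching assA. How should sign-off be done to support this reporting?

I want to report a minimum, so the error that matters is overcounting. Incomplete extraction, missed variants and inhibition all push the result down, which is compatible with that wording. Blanks cover contamination, and no-template controls cover primer dimers that form without sample. Neither tells me what eight new primers amplify from groundwater DNA over 40 cycles, and SYBR counts any double-stranded product.

If the signal is essentially all assA, I expect a correctly sized band and probably a matching Sanger read. Could I get both if much of the signal were something else? A strong product of the wrong size would show on the gel, and one dominant wrong product of the right size would show in the read. But a mixture of similarly sized products could pass. Direct Sanger sequencing calls the strongest base at each position, so one common assA variant could supply the read while many individually rare products blur into background, even if together they make up much of the DNA.

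That seems plausible here. The gene belongs to the glycyl radical enzyme family, and primers broad enough for its variants may also bind relatives such as bssA, giving products of similar length. Fuel-contaminated water is just where I would expect those aromatic degradation genes. Demanding a clean trace would not solve this, because genuine assA diversity also produces mixed peaks.

Could extraction losses absorb the excess? Only by luck, since neither is measured. If recovery were 70% and half the signal were off-target, my supposed minimum would be about 1.4 times the truth. The synthetic standard and inhibition spike would both look normal.

So I need to know what share of the product is assA, which means reading individual molecules. That share after 40 cycles won't be an exact correction factor, but it can show whether off-target amplification is substantial, and the cost arises only once.

I would base sign-off on deep amplicon sequencing of products from representative wells, including low-copy ones, without first excising the band. I would classify reads against both assA and its relatives, keeping unassigned reads in the denominator. If nearly all are assA, I would approve reporting minimum copies per litre. Otherwise, the primers or cycling conditions need revising first.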